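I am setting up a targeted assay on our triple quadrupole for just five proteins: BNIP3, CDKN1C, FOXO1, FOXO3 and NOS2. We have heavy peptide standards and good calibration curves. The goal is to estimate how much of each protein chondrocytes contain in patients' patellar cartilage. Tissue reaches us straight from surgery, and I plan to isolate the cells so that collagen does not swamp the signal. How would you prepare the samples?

Start by immersing the freshly cut cartilage in 0.1% paraformaldehyde at 4°C for 2 hours. Your targets shift when living chondrocytes are isolated, with NOS2 tending upward and the other four downward. Heavy standards would only help you measure those altered amounts precisely. Nor would a rapid, translation-blocked isolation protect you, because cells go on destroying unstable proteins.

Wash off the fixative with PBS. At 37°C, give the pieces an hour in 0.1% pronase and a night shaking in 0.1% type I collagenase. Collect the cells through a 100 µm mesh, pellet them and wash well. Extract with 5% SDS, reduce, alkylate, acidify and trypsinize on S-Traps, then add your standards.

This treatment leaves cells recoverable and around 7,000 proteins accessible in discovery runs, but verify that your particular peptides recover well. For a few patients, also prepare a matched portion fixed only after isolation, and add HMOX1 to the panel. It should be much higher in that portion. Describe your final amounts as estimates, since agreement with undigested cartilage has not been established.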